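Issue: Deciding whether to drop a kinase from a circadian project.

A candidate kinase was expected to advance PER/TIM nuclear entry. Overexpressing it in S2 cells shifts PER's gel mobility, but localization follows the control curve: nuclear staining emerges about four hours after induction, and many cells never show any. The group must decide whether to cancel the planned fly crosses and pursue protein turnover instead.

Canceling now could discard a true regulator on a false negative. PER enters with TIM, which needs importin α1, and some S2 sublines appear to be short of it. If transport is the slowest step, readying the complex sooner may barely move the curve. Importin supply does not appear to limit period in flies, so the kinase could still matter there.

Check: In one subline, induce PER and TIM under four conditions: empty vector, kinase, full-length importin α1, and kinase plus importin. Express importin constitutively at a fixed dose and equalize total DNA. Fix hourly from zero to four hours, then at six and eight. Blind-score at least 100 cells per condition, distinguishing uniform from nuclear staining.

Interpretation: If importin alone advances or increases entry, capacity was limiting. Judge the kinase by onset and plateau in both backgrounds, because surplus importin can obscure small effects. Low endogenous importin is mostly an inference, so blot your cells for it too. Any claim about clock timing still needs pacemaker neurons.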